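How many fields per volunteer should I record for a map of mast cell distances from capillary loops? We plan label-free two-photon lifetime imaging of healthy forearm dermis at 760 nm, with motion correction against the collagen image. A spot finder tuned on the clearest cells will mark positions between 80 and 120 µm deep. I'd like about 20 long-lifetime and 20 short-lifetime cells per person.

Most people would worry about movement spoiling the distances, but your collagen registration already addresses that.

Your field count depends more on the spot finder, which learns what qualifies from the best examples. Such a rule makes nearly all its mistakes among the weakest real cases. Mammary cell biologists meet this when they count only visible organoids: progenitors that make tiny clones go unrecorded, so a population with small output seems to have few progenitors.

Your equivalent of a tiny clone is a faint cell. In living dermis at 760 nm, short-lifetime mast cells are about 2.5 to 2.7 times brighter than long-lifetime ones. Unsensitized cultures show the opposite order, and nobody knows why it changes. Your map is therefore liable to have false gaps where long-lifetime cells sit, however many fields you add.

Pilot both groups at matched depths, including faint, round, granular cells in gaps in the collagen. Set the spot finder's threshold and the exposure for the long-lifetime group, expecting nearly three times the bright group's exposure at the same safe power. Rescan a few fields for longer with a lower threshold, and adopt those settings if the long-lifetime fraction rises. Then divide 20 by the scarcer group's yield per field to get your number.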